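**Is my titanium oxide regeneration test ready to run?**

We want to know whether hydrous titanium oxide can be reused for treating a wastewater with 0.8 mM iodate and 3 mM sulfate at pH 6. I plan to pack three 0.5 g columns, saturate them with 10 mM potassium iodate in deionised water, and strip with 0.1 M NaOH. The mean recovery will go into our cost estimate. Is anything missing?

**Best answer**

Your test fills the sorbent from one solution to predict how it empties after another. How tightly a surface holds something can depend on how it was loaded: abundance may encourage stubborn binding, and a competitor may prevent it. Your stock is about twelve times stronger than the wastewater and lacks its sulfate, so you could underestimate recovery and budget for needless replacement.

That happens with hydrous zirconium oxide. Concentrated pure iodate leaves 12–20% that alkali won't remove, yet this largely disappears with a more dilute feed containing sulfate, probably in part because sulfate competes for the retaining sites. The residue is neither a constant percentage nor a constant amount per gram.

For titanium oxide this is only a suspicion, so add three fresh columns fed with the wastewater itself. Load until the effluent settles at the feed concentration, rinse briefly, and strip both sets identically. Divide iodate released by iodate bound, confirm any shortfall by measuring iodine on the solid, and base your costs on the wastewater columns.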